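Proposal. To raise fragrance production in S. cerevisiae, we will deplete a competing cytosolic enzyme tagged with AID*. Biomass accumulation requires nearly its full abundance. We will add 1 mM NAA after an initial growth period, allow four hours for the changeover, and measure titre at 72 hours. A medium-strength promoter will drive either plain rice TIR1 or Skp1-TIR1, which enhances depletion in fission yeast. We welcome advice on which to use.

Review. This choice involves inferring how a component behaves when idle from how powerful it is in another species. That inference is fragile. Relative activity can change with the host, and a convincing account of why a design should be stronger is no measurement of either its strength or its leak.

The applicants could reasonably assume that a receptor with Skp1 already attached assembles more readily, and so would erode the enzyme during growth. They would then choose plain TIR1 for safety. In S. cerevisiae, however, plain TIR1 is both the faster and the leakier receptor, an observation that remains unexplained. The likely outcome is reduced biomass and a poor titre, wrongly blamed on the choice of enzyme.

I recommend Skp1-TIR1. Reporters keep nearly all their baseline with it, but lose around 30% with plain TIR1. Its weaker action means allowing about three hours for cytosolic depletion instead of two, which fits the changeover.

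Because these figures come from reporters, the applicants should compare uninduced enzyme abundance in the untagged parent, the tagged strain without receptor, and the complete strain. Tagged enzymes can be compromised even with the fusion. They should also confirm depletion at four hours, at the culture density intended for induction.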